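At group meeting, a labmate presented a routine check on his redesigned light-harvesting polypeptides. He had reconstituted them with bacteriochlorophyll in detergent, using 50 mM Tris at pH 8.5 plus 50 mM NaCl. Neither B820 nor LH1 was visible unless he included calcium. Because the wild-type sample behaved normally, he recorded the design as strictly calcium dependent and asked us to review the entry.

The usual practice is to omit calcium in a familiar buffer and trust the outcome if wild type assembles. Its flaw is that wild type withstands salt levels that a marginal design cannot. The buffer may therefore have suppressed weak calcium-free assembly without disturbing his control.

He can find the ionic strength by multiplying each ion's molarity by its squared charge, summing, and halving. The answer is about 0.065 M, already enough to hide such assembly. Checking in traditional 50 mM phosphate would nearly double it, besides precipitating calcium.

The informative repeat is close to 0.02 M. His buffer should contain only 435 mg Tris base and 221 mg Tris hydrochloride in 100 mL. After optimizing B820, he should compare an unsupplemented aliquot with aliquots containing 5 mM CaCl₂ or 15 mM NaCl, which add equal ionic strength. All are read at 4 °C, relative to free pigment.

Should calcium-free complex appear, the entry should give calcium's fold effect and the ionic strength. Otherwise, it should say none was detected there. How widely this sensitivity applies is uncertain, so his own salt series is worthwhile.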